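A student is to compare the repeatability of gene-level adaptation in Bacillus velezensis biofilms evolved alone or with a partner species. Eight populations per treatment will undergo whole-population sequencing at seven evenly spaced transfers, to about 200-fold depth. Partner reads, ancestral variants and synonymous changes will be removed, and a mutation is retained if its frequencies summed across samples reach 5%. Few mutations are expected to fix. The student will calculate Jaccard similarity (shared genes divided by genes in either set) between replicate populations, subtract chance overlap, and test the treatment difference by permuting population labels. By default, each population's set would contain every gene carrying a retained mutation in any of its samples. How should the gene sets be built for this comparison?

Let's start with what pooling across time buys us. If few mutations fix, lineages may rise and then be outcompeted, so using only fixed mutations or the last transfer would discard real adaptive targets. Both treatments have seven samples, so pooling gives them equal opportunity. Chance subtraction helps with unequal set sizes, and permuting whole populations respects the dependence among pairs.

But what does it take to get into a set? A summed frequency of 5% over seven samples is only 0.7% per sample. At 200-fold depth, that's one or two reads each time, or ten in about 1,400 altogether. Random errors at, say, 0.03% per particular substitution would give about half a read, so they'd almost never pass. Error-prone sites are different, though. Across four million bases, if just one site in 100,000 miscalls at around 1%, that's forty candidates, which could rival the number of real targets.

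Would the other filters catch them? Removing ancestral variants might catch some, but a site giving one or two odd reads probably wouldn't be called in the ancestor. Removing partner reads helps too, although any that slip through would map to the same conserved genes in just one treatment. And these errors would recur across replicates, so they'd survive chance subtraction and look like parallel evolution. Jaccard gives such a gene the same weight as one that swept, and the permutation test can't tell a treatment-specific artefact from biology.

We can mask sites that show the same trickle everywhere, ancestor included. That only deals with false sharing, though, and Jaccard has a denominator too. Think about a mutation that shows up at 12% in one transfer and nowhere else. It passes easily, yet we've no evidence that it lasted, and other replicates probably won't have that gene. Pooling gives us seven chances to collect such one-offs.

Suppose pairs in both treatments share six of twelve lasting genes, scoring 0.50. If pairs in one treatment also collect twelve private one-offs, they drop to 0.25. Subtracting a chance overlap below 0.01 barely touches that, and the permutation test could flag the gap although lasting changes are equally repeatable. Nothing in the setup tells us whether the partner makes one-offs commoner or rarer, so we'll have to look.

I'd tally how many transfers each mutation appears in, within its own population, and only then assign genes. Keep the default sets, make a second version from mutations seen at least twice, and analyse both, without demanding fixation. Report the two effect sizes alongside each treatment's number of genes seen only through one-offs. If the gap closes after filtering, we shouldn't say that the partner changed the repeatability of lasting adaptation.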